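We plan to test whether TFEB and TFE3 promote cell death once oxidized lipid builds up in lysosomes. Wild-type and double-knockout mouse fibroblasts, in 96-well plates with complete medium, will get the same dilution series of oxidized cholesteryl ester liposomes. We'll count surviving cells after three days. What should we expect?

You're reading one function from a mutant that may have lost several, and any unnoticed loss gets added to the one you intended. Starved Zymomonas bacteria lacking ATP synthase's catalytic part can mislead this way because, inexplicably, their other ATP production falters too.

Your knockouts might survive better simply by ingesting less lipid, suggesting a death programme that isn't there.

Even well-fed TFEB/TFE3 knockouts can accumulate less from the medium, probably through reduced pinocytosis, though reports conflict and you should test yours. Before any cells die, wash sister wells and measure cholesterol above vehicle per milligram of protein. Extend the knockout's doses, with matched vehicle controls, until the loads overlap. Then compare survival at equal load, where real protection should still show.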